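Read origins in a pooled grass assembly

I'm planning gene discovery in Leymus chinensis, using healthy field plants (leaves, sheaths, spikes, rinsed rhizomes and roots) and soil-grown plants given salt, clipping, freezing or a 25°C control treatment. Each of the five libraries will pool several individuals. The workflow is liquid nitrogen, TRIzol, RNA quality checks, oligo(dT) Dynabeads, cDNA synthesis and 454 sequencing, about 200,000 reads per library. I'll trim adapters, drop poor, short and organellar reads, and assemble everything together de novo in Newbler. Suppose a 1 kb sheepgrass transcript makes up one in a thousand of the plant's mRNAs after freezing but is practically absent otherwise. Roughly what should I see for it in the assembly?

Oligo(dT) captures polyadenylated RNA, and an unnormalized library samples transcripts roughly in proportion to their abundance. Fungi and other soil eukaryotes can contribute reads too, but healthy, rinsed tissue contains overwhelmingly plant mRNA, so they should barely dilute this transcript.

One in a thousand of 200,000 reads gives roughly 200 reads, somewhat fewer after filtering. At roughly 300–400 bases each, that provides about 50- to 80-fold coverage of 1 kb. Assembling all five libraries together does not reduce that depth.

You should see a well-supported, nearly full-length contig, or a few closely related isotigs if alleles separate, containing roughly 150–200 reads, almost all from the freezing library.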